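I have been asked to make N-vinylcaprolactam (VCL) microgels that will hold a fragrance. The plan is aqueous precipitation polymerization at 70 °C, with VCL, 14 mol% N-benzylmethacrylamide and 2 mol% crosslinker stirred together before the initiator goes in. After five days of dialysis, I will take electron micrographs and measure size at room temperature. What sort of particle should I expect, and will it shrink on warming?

Two monomers of unequal speed will share a pot, and the quicker one carries a water-repelling group right beside the backbone. Whichever reacts first builds the surroundings that the other must then enter. It is tempting to picture the latecomer forming an outer layer, but rates give only the order of consumption. They don't promise that both end up in the same particle.

Here the methacrylamide goes first, and VCL, which supplies the thermal response, comes late. If VCL stays out, I could get handsome spheres, call them core–shell microgels, and waste weeks trying to release fragrance by warming them.

That exclusion does occur with short-spacer pyrazole methacrylamides. A 15 mol% batch feed can give uniform, nearly pure comonomer particles that ignore temperature, probably because the growing chains become too hydrophobic for VCL to join. For a benzyl group this is only a suspicion, and I can't borrow the threshold.

So I won't predict swelling until I have the composition. I'll run proton NMR on weighed, dialyzed, dried product, choosing a solvent and internal standard that leave the benzyl signals clear, and obtain VCL by mass difference. I'll also compare sizes at 20 and 50 °C. If size is unchanged and poly(VCL) signals are missing, I'll lower the loading or add the comonomer about three minutes after initiation, then measure again.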